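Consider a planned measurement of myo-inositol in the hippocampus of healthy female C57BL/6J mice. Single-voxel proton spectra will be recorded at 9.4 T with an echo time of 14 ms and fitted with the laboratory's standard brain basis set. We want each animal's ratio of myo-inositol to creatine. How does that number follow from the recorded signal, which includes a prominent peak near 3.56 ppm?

Use the standard brain fit and report myo-inositol as usual. The justification comes from how the signal is built.

Each compound contributes its own spectral shape in proportion to its amount. Near 3.56 ppm, we can write

S(f) = m·M(f) + g·G(f) + B(f) + noise,

where M is the myo-inositol multiplet, G is the glycine singlet, m and g are their amplitudes, and B holds the baseline and other signals. If G is omitted and B is known, least squares gives, on average,

fitted m = m + k·g, where k = Σ M(f)G(f) / Σ M(f)².

The relative error is therefore k·g/m. It matters when glycine is abundant, as in mouse lumbar cord, where both compounds must be fitted and summed if inseparable.

This voxel lies in healthy hippocampus. Here myo-inositol exceeds glycine, and adding a glycine term does not improve the fit. The singlet also matches only part of the multiplet, which further limits the error.

Apply the normal quality checks, divide the fitted myo-inositol amplitude by that of creatine, and report that ratio.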